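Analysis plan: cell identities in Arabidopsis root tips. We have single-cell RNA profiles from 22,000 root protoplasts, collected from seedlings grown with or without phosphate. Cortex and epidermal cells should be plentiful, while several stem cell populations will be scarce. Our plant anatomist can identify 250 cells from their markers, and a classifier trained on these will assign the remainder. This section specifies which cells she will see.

Doublets will be removed first. After fitting a random forest to about 20 marker-selected, hand-labeled cells, we will repeatedly label the ten with the highest prediction entropy, H = −Σ p log₂ p over class probabilities, and refit. Suspect profiles will be rejected individually.

We will not try to dodge artifacts by choosing cells near the 75th entropy percentile. Although that looks like a cautious compromise, on filtered data it tends to train a worse classifier than random picks, whereas the most uncertain cells tend to train a better one.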